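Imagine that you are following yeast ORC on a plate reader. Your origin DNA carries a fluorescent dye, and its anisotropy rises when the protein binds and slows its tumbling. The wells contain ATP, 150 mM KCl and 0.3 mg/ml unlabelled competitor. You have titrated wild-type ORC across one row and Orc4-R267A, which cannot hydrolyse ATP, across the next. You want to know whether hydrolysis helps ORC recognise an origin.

Those two rows cannot tell you, because the mutation also damages binding. It appears harmless in gentle footprinting conditions. With this much salt and competitor, however, expect ATP to improve wild-type binding severalfold and to leave the mutant weak.

The comparison you want keeps the protein wild type and swaps ATP for ATPγS, which is hydrolysed only slowly. So give each protein three rows: ATP, ATPγS and no nucleotide. Treat that last mixture with apyrase before adding ORC. Provided that binding leaves the dye's brightness unchanged, the bound fraction is (r − r_free)/(r_bound − r_free), where r is anisotropy.

Now pick a concentration below saturation and divide binding with ATP by binding without it. A value near one means that stimulation is gone. If wild type binds well with ATPγS while the mutant fails, lost hydrolysis does not explain the failure.

Why run all six rows? The evidence for this defect comes from gel shifts on one origin, and buffer effects have not been separated there from assay format. Your own plate provides the check.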